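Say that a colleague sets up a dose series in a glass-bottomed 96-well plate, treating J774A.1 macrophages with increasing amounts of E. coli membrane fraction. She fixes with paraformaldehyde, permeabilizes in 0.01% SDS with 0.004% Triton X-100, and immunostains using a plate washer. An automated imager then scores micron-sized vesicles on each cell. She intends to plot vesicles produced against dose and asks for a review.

Routine permeabilization followed by counting assumes that fixed vesicles stay put, but her buffer detaches them from these cells even after paraformaldehyde. Her curve would describe only the leftovers.

She should permeabilize for 8 minutes at room temperature in PBS containing 0.0015% SDS and 0.0006% Triton, which allows staining while keeping many attached. She should also replace the plate washer with slow, detergent-free exchanges down the well wall, identical at every dose. Numerous vesicles will still be lost, so she should label the plotted values as minimum vesicles per cell.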